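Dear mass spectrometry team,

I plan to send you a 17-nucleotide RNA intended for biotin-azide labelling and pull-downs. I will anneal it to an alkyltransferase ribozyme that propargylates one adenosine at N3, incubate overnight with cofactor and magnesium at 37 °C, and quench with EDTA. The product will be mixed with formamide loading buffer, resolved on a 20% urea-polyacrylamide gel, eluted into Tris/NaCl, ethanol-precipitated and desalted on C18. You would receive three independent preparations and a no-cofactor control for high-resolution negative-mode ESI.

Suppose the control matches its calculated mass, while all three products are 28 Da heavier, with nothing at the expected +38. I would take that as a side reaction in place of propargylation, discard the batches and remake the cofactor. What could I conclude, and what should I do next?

A correct control and a consistent shift in three products would show that the modification depends on cofactor. Whether the alkyne is missing is a separate question, because the mass reflects everything that happens to the adduct before it reaches us.

Formylation from the loading buffer would add 28 Da, but the control sees the same formamide, and formylation on top of propargylation would give +66. A faulty cofactor that transferred an ethyl group or two methyl groups would also fit, but neither is an obvious breakdown route for a propargyl donor. Sodium and potassium adducts add about 22 and 38 Da, while depurination would lower the mass.

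The chemistry of the modified base offers a better explanation. Alkylation at N3 leaves adenosine susceptible to attack by water at C2, which opens the six-membered ring and adds 18 Da. The resulting formyl group can then be hydrolysed, removing 28 Da. Starting from +38, that sequence gives +56 and finally +28, with the propargyl group still attached to its nitrogen. An overnight incubation followed by a warm, mildly alkaline gel and elution gives it ample opportunity. Fresh cofactor would then produce exactly the same result.

Accurate mass would help only partly. This route predicts +28.031, against +27.995 for formylation, a gap of roughly seven parts per million on your RNA. However, it has the same elemental composition as ethylation or dimethylation, so the useful test is whether the product still reacts as an alkyne.

Please keep the batches and the cofactor, and add one check: click a small aliquot and the no-cofactor control with biotin-azide, then send us both. If the +28 species gains the mass of the azide reagent and the control does not, proceed to your pull-downs. I am fairly confident that you would have ring-opened, propargylated RNA, so discarding it risks losing usable material. Only a failed click with working reagents would make me suspect the cofactor.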